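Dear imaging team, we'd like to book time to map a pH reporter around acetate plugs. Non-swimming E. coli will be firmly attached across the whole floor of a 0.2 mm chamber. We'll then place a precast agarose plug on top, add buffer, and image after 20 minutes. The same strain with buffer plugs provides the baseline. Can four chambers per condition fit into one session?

Yes, depending on whether that baseline will be usable, since it requires immobile cells right beside a surface. When such cells are pipetted around a plug, they can leave an empty rim, probably because they are slow to diffuse through liquid that filling doesn't displace. Fluorescence there is only background.

That requires the cells to arrive from outside, however. Yours will already be anchored across the floor when the plug goes down, so they have no layer to cross, and your non-swimming baseline is appropriate.

Book two hours for the eight chambers. Start them ten minutes apart, alternating acetate and buffer, and image opposite sides of each plug at its own 20-minute mark. Then compare the conditions at equal distances from the gel, as you intended.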